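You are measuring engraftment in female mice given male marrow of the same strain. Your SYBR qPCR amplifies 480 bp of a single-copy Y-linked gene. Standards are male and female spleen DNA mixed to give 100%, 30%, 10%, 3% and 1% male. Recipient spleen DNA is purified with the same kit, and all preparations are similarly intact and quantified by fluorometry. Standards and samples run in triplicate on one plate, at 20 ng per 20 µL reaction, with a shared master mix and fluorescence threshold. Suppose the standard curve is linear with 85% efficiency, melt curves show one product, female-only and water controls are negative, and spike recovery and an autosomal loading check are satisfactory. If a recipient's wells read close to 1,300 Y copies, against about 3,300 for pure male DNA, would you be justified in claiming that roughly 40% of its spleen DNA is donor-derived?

A diploid mouse cell holds about 6 pg of DNA, so 20 ng represents roughly 3,300 cells. Each male cell has one Y chromosome, which makes 3,300 copies the right figure for pure male DNA, with no factor of two to correct. Dividing 1,300 by that gives 39%, which lies between my 30% and 100% standards. With so many copies in each well, random sampling contributes only a few percent of the reading.

An efficiency of 85% is lower than I would choose, and 480 bp is long for qPCR. If I assumed perfect doubling, I would misread the gap of about 1.5 cycles between this sample and pure male DNA. But I am reading from a linear standard curve that already incorporates the actual efficiency. What matters is whether standards and samples amplify alike. A long target would be lost preferentially from degraded DNA, yet these preparations are similarly intact, come from the same tissue and kit, and share a plate, master mix and threshold. Satisfactory spike recovery also argues against an inhibitor peculiar to the recipient.

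Could some of the signal come from something other than donor Y sequence? SYBR reports any double-stranded product, but the single melt peak and negative female and water controls leave little room for primer dimers, female cross-amplification or reagent contamination. Loading too much recipient DNA would inflate the estimate directly, and both fluorometry and the autosomal check speak against that.

That leaves ordinary measurement error. A shift of 0.2 cycles would change the estimate by about 13% of its value, or around five percentage points. I could not confidently distinguish 39% from 42%, but the word roughly allows for this. The spleen's cell lineages may also be unequally engrafted, which does not affect a statement about its total DNA.

I am satisfied that the measurement supports the claim without another assay or a redesigned amplicon. I would report that roughly 40% of this recipient's spleen DNA is donor-derived.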